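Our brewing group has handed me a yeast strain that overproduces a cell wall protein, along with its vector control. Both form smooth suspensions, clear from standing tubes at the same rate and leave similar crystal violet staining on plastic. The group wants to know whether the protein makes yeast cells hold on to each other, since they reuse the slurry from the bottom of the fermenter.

Slurry is packed, whereas settling depends on passing encounters and staining on attachment to plastic. Both could miss a grip that needs close contact. I'll centrifuge equal volumes at matched density, leave pellets and liquid undisturbed, and roll the tubes gently at one speed. Reading OD600 near the top for two hours, in three independent experiments, will give me release curves. A smaller area under the curve means the pellet resists dispersal. The evidence for this approach is limited and bacterial, so I'll first adjust the spin and timing until control yeast disperse gradually.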